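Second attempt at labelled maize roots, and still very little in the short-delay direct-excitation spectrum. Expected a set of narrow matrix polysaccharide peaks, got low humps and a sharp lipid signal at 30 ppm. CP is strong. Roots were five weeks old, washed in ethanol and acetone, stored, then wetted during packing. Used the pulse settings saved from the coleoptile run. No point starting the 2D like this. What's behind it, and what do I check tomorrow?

My best bet is that the matrix is still too dry to move. Ethanol and acetone collapse the wall, and wetting during packing often doesn't reverse that. Immobilised polymers broaden and relax slowly, giving strong CP and weak short-delay signals, while lipids stay sharp regardless.

Tomorrow, check the water peak in a proton spectrum and record a quick INEPT. Then unpack, soak the roots for several hours or overnight at 4 °C, blot, and repack at roughly 70% water by weight. Seal the rotor and weigh it before and after spinning to catch leaks. Sharper sugar peaks, particularly arabinose near 108 to 110 ppm, would confirm it.

Next is the tissue itself. Five-week roots have more lignified secondary wall than coleoptiles, and less mobile matrix. If soaking fails, run fresh, never-dried roots. Narrow peaks there implicate the solvent treatment, while the same humps point to maturity.

While they soak, check the inherited settings. Retune, recalibrate the carbon 90° pulse and decoupling, and confirm that the sample is well above freezing. Compare recycle delays of 2 and about 30 seconds to see how much signal you're suppressing.

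If the matrix really is rigid, run a CP-based refocused INADEQUATE, or use young root tips for the mobile fraction.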